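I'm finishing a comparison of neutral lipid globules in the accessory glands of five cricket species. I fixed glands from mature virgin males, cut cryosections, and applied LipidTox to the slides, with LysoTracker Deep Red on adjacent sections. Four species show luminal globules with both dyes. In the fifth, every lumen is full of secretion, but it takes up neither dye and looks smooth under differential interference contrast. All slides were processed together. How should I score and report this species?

Score it as absent. A dark lumen is ambiguous when a gland is stained whole, because the wall can keep dye out in some species. You applied the dyes to sections, so they landed directly on the secretion. Puncturing more glands would add nothing.

Your observations already cover the other things that matter. The lumen is full, so the contents did not fall off the slide. The four positive species show that the reagents worked and that globules survive your processing. Agreement between chemically different dyes argues against a failure peculiar to LipidTox, and the smooth appearance gives no hint of unstained globules.

For the figure, show the fifth species beside a positive one at matched settings, with both dyes and the transmitted light view. State in the methods that staining followed sectioning. Word the result as "no detectable neutral lipid structures" and describe the smooth secretion separately. Avoid calling it lipid-free, since polar or finely dispersed lipid could still be there.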